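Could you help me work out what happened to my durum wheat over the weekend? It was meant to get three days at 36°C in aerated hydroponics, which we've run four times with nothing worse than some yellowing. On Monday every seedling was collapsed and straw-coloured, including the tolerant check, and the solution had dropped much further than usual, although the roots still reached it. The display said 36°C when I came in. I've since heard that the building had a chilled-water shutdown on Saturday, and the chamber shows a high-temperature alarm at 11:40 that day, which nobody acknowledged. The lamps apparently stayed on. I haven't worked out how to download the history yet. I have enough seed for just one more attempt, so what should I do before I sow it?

Your seedlings almost certainly overheated. Without chilled water, the lamps would have driven the chamber well above 36°C, which explains the alarm, the water loss and the dead check. Cooling then returned before Monday. Your protocol has worked four times, so I'd leave it unchanged and do the following before sowing.

1. Photograph the alarm screen and ask the chamber manager or manufacturer to export the history soon, before it is overwritten. Don't reset the controller. A temperature rise matching the shutdown settles it, whereas a rise outside that period suggests a chamber fault needing service.
2. Ask facilities to confirm that no shutdowns are planned during your growth period, and to add you to their notification list.
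3. Have the high-temperature cutout set to about 40°C and tested, making sure it turns off both lamps and heaters. Send alarms to your phone and a colleague's.
4. Clean the tubs, check the air pump and make fresh solution, then run the full programme for two or three days without plants, using an independent logger at canopy height.

If the chamber won't hold temperature or cut the lamps, borrow another, ideally with its own refrigeration. Raise the seedlings elsewhere, run the heat from Tuesday to Friday with daily checks and, if replication allows, split them into two staggered batches so that one failure can't take everything.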